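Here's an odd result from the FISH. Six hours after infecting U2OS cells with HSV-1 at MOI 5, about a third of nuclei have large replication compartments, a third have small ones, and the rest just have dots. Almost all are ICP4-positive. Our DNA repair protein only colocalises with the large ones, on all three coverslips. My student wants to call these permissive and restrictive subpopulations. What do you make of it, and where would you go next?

My bet is that you're seeing one population at different stages. HSV-1 infection is quite asynchronous at six hours, even at MOI 5, and ICP4 only shows that immediate-early expression has begun. Differences in incoming genome number and cell cycle stage probably add to the spread. I'd reserve "restrictive" for cells shown to stay stalled.

1. Start with a time course at 3, 6, 9 and 12 hours. Synchronise entry by binding at 4°C, warming, then acid washing after an hour, and add neutralising antibody to limit spread. Expect mixed stages even so, since much of the variation seems to arise after genomes reach the nucleus. If the dot-only class dwindles without cell loss, those cells were just late.
2. Include MOI 20 alongside 5. A shift towards large compartments points to genome dose tightening onset, although saturable restriction could also do that. Warming to 39°C and holding there may narrow onset further, though compartment sizes may still vary. Compare it with 37°C and include matched mocks, since heat can affect DNA repair.
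3. Measure the repair protein's enrichment over nucleoplasm against compartment size, with an ICP8 co-stain. Small compartments may recruit it too faintly to judge by eye.
4. Add phosphonoacetic acid at 400 µg/ml from five to six hours. Loss of the protein from large compartments would suggest recruitment needs ongoing viral DNA synthesis.

If a stalled fraction persists, pulse EdU before infection to test for a link with S phase, then follow individual cells live with a tagged ICP4 virus. Repeat on separate days too, since three coverslips from one infection are only technical replicates.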